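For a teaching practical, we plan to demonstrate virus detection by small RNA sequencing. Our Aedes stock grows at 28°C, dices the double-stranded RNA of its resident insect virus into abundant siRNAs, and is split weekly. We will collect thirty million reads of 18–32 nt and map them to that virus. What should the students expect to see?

Best answer: Most people would worry about host RNAs swamping the signal, but thirty million reads is ample for abundant siRNAs.

More interesting is that your detection depends on a step beyond the target's presence, and such methods miss whatever skips that step. Motor proteins that bind microtubules but wobble, for instance, look scarce by diffraction, which also requires order. Similarly, some densovirus-infected mosquito stocks yield no viral small RNAs, probably for lack of processing, so an empty library needs a direct PCR test.

That failure requires the small RNAs to be missing, however, and your own stock makes them from this very virus. Sequence as planned, plot reads by length and strand, and expect a 21-nt peak on both strands.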